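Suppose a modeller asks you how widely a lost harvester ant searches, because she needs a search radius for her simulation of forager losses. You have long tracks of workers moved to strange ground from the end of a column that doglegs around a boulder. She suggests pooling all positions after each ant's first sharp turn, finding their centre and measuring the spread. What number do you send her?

That radius depends on where search really starts. After a dogleg, the first turn may launch the route's next leg, without any scent or landmarks. Include that run and you shift the centre and can inflate the spread. So first measure headings from each turning point and run a Rayleigh test. If they cluster along the next leg's bearing, count that segment as travel, even if the ants turned only halfway to the bend. Calculate your radius from where headings scatter. Check this in your own tracks, since the evidence covers just one species.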